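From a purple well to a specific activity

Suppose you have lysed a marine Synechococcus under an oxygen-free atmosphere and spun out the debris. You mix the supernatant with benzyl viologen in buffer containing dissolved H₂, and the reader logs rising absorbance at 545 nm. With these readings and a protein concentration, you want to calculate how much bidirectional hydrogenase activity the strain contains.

Each H₂ supplies two electrons, and each viologen accepts one. Let k be absorbance per mM of reduced dye, V the volume in mL, and m the milligrams of protein present. Then:

slope per minute = (k/V) × (2 × m × a × f − R)

Here a is the fully active enzyme's rate per mg of extract protein under these conditions, f is the fraction of that activity being expressed, and R is dye reoxidation in µmol/min. The usual calculation is:

µmol H₂/min/mg = blank-corrected slope × V ÷ (2 × k × m)

This equals a only if f is one and R is zero.

**Raise f first.** Excluding air does not guarantee full activity, and raw supernatant may stall within roughly half an hour. Desalting followed by reduced thiol can about double the maximum and prolong activity, probably by removing small inhibitors or residual oxygen and favoring reductive reactivation. Working anoxically, wash a 5 mL desalting column with 25 mL of 50 mM phosphate (pH 6.8, 10% glycerol). Apply 0.5 mL of supernatant and collect about 2.5 mL. Measure its protein, then adjust to 0.5 mg/mL and 2.5 mM fresh reduced glutathione.

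**Obtain the slope and k.** Combine one part extract with ten parts H₂-equilibrated buffer at 30°C, for 1 mM viologen. Follow 545 nm for 200 minutes within the linear range. Find k in the same vessel using titanium(III) citrate to reduce known amounts of dye. Since f changes, calculate rates for the opening half hour, the steepest half hour, and minutes 120–150.

**Examine R and the blanks.** Hydrogenase-free extract added to prereduced dye reveals reoxidation. Neither that extract nor thiol alone should color oxidized dye.

Nothing here proves that f reaches one, and the benefit may differ between species. Compare raw, desalted, and fully treated portions, and try 2.5 mM glutathione in the reaction buffer to offset dilution.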